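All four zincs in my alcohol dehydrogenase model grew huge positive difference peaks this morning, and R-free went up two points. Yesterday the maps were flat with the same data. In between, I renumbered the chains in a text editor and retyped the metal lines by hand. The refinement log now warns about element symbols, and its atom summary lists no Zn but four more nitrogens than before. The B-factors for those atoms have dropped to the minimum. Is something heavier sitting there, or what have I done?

Nothing heavier is there. Your retyped zincs are being read as nitrogen, almost certainly because the columns slipped. The program is fitting 7 electrons where there are about 30, so it drives the B-factors to the minimum and leaves the rest as positive density.

The safest fix is to return to yesterday's model and redo the chain changes in Coot, pdbset or phenix.pdbtools, which also discards any distortion from today's refinement. If you need to keep the edited file, repair it as follows:

- Put ZN in columns 77 and 78, the element field.
- Start the atom name ZN in column 13, and put the residue name ZN in columns 19 and 20. Use spaces, never tabs, or paste in yesterday's lines as a template.
- Reset the zinc B-factors to about those of the coordinating atoms, and check that the coordinates and occupancies match yesterday's.

Either way, update any LINK records, metal restraints and TLS selections that use the old chain names or numbers.

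Then run a few cycles with the same free-R set. The warning should vanish, the summary should list four Zn, and the peaks and R-free should return to where they were. If R-free stays high, compare the two files with diff to find any other accidental edits.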